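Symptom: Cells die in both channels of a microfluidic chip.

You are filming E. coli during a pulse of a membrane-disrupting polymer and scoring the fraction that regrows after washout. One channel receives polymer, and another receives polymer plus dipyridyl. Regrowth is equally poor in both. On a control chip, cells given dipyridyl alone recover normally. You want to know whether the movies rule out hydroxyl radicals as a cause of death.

Survival under co-treatment reflects both the damage a chelator prevents and any damage it adds. With a membrane-active agent, dipyridyl can intensify the radical signal, DNA breaks and killing despite being innocuous by itself. Your control chip cannot reveal that interaction. Other agents show ordinary protection, so establish which applies to your polymer.

**Remedy**

1. Run solvent and polymer with 0, 250 and 500 µM dipyridyl, using at least three independent cultures.
2. Image the radical reporter hydroxyphenyl fluorescein in every condition, include unstained controls, and confirm survival by plating parallel samples. The reporter is not perfectly specific.
3. Examine the co-treated cells first. If their fluorescence stays high or climbs, suppression is unproven and the movies exclude nothing. If it reaches baseline while death continues, radicals are probably unnecessary. If fluorescence and death both decline, radicals may contribute.
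4. Compare chelator-free killing and fluorescence with and without oxygen. Many chips admit air, so use tubes with anaerobic starters and purged medium, verifying that an obligate aerobe cannot grow. Full killing there means reactive oxygen is not essential.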